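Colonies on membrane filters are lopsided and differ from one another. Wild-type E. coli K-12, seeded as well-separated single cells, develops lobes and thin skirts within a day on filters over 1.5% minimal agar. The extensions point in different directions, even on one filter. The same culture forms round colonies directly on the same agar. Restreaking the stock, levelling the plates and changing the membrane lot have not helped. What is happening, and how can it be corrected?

Most likely, cells are swimming on the filter, probably through a water film. Patchy wetting would explain the random directions. Bare 1.5% agar normally prevents swimming, but does not immobilize cells on a membrane.

- For round, reproducible colonies, delete the flagellin gene fliC and use that strain as your parent and control. Leave adhesin genes intact. Avoid this if you study motility or architecture that depends on flagella.
- Removing excess water may help, but may not suffice. Dry plates open in a flow hood for 20 to 30 minutes, blot prewetted filters, and let a minimal inoculum absorb completely before incubating inverted. If skirts persist, try 2% agar.
- Uneven contact could also cause lobes through patchy feeding. Roll each filter down from one edge to exclude bubbles.

To confirm the cause, compare wild type with ΔfliC at 24 hours on dried and undried plates. If only wild type spreads, motility is responsible. If both spread only when wet, liquid is carrying cells passively. Lobes in every condition suggest poor contact.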